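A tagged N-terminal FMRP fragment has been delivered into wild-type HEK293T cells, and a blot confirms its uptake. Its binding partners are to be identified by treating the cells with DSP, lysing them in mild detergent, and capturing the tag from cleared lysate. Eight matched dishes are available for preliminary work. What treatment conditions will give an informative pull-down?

The conditions follow from the path the bait takes to the beads.

A crosslinked partner is recovered only if its complex survives the clearing spin. FMRP self-associates and binds ribosomes, so each molecule has many close neighbors. A few links can secure local contacts, while many probably join whole assemblies into networks that sediment. At a conventional 0.5–1 mM, expect to lose most of the fragment.

Let S be the soluble signal and P the pellet signal from equal cell equivalents. The fraction available to the beads is S/(S + P), or 1/(1 + R), where R = P/S. We therefore want the highest dose that leaves R near its uncrosslinked value. Expect this around 1–10 µM, about 100-fold below standard. Four halvings from 1 mM reach only 62.5 µM, so the search must begin much lower.

1. Dissolve fresh DSP in dry DMSO at 10 mM (4.04 mg/mL). Prepare 100× stocks for final doses of 0, 0.5, 1, 5, 10, 25, 50 and 100 µM.
2. Treat washed cells in PBS for 30 minutes at room temperature. Hold density and volume constant, because reagent per cell may matter.
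3. Quench with 20 mM Tris, pH 7.5, for 15 minutes.
4. Lyse in 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol. Spin and retain both fractions.
5. Blot equal cell equivalents under reducing conditions for the fragment and its partner, endogenous FMRP.
6. Plot R against dose for each, and choose the last dose before either clearly rises. If 0.5 µM already raises R, go lower.

An unchanged R could also mean that nothing was crosslinked, and a benefit over omitting DSP is not established. Check for larger species without reductant, and compare partner recovery with an uncrosslinked IP. Confirm bait enrichment before mass spectrometry, then score at least three replicates against identically crosslinked cells lacking bait.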